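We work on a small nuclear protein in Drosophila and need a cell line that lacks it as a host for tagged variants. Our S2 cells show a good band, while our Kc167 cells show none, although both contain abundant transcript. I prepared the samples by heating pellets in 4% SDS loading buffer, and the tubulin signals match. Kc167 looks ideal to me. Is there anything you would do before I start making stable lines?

I would see whether Kc167 stays blank when the loading buffer contains 300 mM NaCl. With that much transcript, your host may make protein that SDS alone fails to reveal, and this could mask defects in your variants. Good tubulin recovery does not guarantee good recovery of anything else.

Prepare two 10 mL batches of 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. In one, let 0.6 mL of 5 M NaCl take the place of that much water. Potassium chloride is unsuitable because it precipitates the detergent.

Collect both lines while they are growing exponentially, give them two cold PBS washes, and make two matching pellets of each. Add plain buffer to one and salted buffer to the other, starting at about 50 µL per million cells. Sonicate and heat all four alike, then run the same number of cell equivalents side by side. Salty lanes may spread, so integrate each entire band on an unsaturated image and divide by tubulin. Watch S2 too, since a stronger band there also suggests that your old preparation missed protein.

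If the gain repeats, switch all samples to salt and confirm that RNAi removes the band. Then try other salt concentrations and re-extract any residue to see whether more remains. The precedent is qualitative, comes from human RGC-32 alone and has no tested mechanism, so your protein may behave differently.

A specific band in Kc167 makes it a low expresser, and you would need a knockout for a truly empty background. If salt makes no difference, stay with your present buffer and describe the protein as undetectable with these preparations, which is still short of proving it absent.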